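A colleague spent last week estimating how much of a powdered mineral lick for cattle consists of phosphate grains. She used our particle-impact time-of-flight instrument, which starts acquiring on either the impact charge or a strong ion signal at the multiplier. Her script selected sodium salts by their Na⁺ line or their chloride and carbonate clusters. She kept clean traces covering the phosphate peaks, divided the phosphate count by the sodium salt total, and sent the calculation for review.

Split the spectra by what started the acquisition, and calculate the phosphate share separately for each group. When sodium ions start it, their own line goes unrecorded. Her script can still accept chloride and carbonate grains through clusters, but a phosphate grain may have nothing left to qualify it. Choosing clean traces with good high-mass coverage leaves that gap untouched.

Next, let f be the impact-triggered fraction of all accepted salts. Finding all k phosphate grains in that group has chance probability f^k, and a binomial tail covers less complete splits. If the imbalance is convincing, she should report only the impact-triggered group's share, with an exact binomial interval, and label her first answer a low estimate. The size of the change depends on her instrument. If half the salts were ion-triggered and none of those were phosphate, the share would double.

Nobody has demonstrated this loss on our setup. She can do so by removing Na⁺ and everything earlier from full traces and rerunning the script. The revised share will be too high if phosphate particles fire the charge trigger more easily.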